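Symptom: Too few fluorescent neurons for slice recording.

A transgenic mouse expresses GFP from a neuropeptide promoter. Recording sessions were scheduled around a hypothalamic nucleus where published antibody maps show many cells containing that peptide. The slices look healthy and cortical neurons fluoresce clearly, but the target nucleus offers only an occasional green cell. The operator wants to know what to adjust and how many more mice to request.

Likely cause: The transgene may reproduce only part of the gene's expression, so a schedule built on peptide maps can be optimistic by tenfold or more. Fly workers meet this with sNPF-GAL4, which can mark mushroom bodies well while rarely marking clock neurons that contain sNPF. Brighter reporters and antibody amplification may barely help. Each mouse line needs its own check.

Remedy:

1. Fix sections from a few mice of each sex and identify the target neurons with a marker independent of GFP.
2. Use the cortical signal to confirm that genotype and staining are sound.
3. Count GFP-positive target cells per side, r, within the tissue you would record from. Note the usable fraction of sides, f.
4. Allow about k/(2rf) mice to find k labeled cells, then add your usual margin for failed recordings.
5. If r is close to zero, obtain another line, such as a knock-in, and count again.

Do not conclude that the dark cells lack the peptide. Their reporter may simply be below detection.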